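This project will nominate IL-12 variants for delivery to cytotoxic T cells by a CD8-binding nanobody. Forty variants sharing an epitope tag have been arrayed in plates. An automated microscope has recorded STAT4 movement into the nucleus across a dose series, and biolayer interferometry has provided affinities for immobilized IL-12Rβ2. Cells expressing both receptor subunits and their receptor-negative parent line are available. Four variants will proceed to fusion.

**Primary selection variable.** We will rank variants by surface binding to intact cells expressing both subunits. Nuclear translocation and interferometry cannot reveal whether a weak variant still attaches through IL-12Rβ1, in which case the nanobody would be largely redundant.

**Measurement.** We will image tag staining on chilled, unpermeabilized cells exposed to nanobody-free variants, starting with 10 pM to 1 µM and ensuring that wild type saturates. Parent-line fluorescence will be subtracted at each dose. Hits will be confirmed on activated T cells.

**Decision rule.** Nominees must combine greatly diminished surface staining with STAT4 translocation at high doses. Variants with ordinary staining and poor signaling will rank last, whatever their IL-12Rβ2 affinity.

**Validation.** Because the criterion comes from limited work with another anchor, each nominee will be compared with its irrelevant-nanobody counterpart. We will report control EC50 divided by targeted EC50 on CD8-positive and CD8-negative cells. The gain must require CD8, decline with free nanobody, and remain confined to CD8-positive cells in mixed wells.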